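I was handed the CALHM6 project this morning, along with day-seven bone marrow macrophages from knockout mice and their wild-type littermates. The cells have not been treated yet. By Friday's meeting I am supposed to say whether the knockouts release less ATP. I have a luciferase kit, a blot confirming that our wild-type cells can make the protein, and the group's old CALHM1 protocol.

That protocol relies on brief calcium removal, which would miss CALHM6 despite good expression, probably because the protein stays inside until recruited to the surface. I need activation and time instead. I'll keep normal calcium-containing medium and add 50 µg/ml poly(I:C), 100 ng/ml LPS and, to limit ATP breakdown, 1 mM ARL 67156, all at once. After three hours at 37°C with no medium change, I'll read the supernatants and compare each genotype's increase over inhibitor-only wells. Support for this timing is thin, so I'll sample spare wells earlier and later.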